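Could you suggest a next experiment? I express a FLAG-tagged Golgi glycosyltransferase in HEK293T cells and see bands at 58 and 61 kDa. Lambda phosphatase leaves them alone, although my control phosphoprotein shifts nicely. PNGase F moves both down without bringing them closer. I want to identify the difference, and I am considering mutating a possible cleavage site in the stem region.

Before making mutants, give the same aliquot both enzymes. Your results still allow phosphorylation, since glycans could hide the shift, or the phosphate could be inaccessible until the protein is unfolded or deglycosylated. Your control rules out neither possibility.

Prepare fresh lysate with EDTA-free protease inhibitors and no phosphatase inhibitors. Heat it in SDS and reducing agent, cool it, and add excess NP-40. Divide it into four tubes for no enzyme, each enzyme singly, and both. Do the PNGase F incubation first, then the lambda phosphatase incubation with manganese, taking every tube through identical conditions. Choose a gel that separates your deglycosylated bands well.

Look hardest at PNGase F alone beside the double digest. Two bands becoming one would point to phosphorylation. Make sure that band is about as strong as the pair together, because degradation can imitate merging, and repeat with inactivated phosphatase.

There is too little evidence to say how often this changes the answer, but it costs one blot. If the pair survives complete digestion, your cleavage mutant becomes more worthwhile, though resistant phosphate is still possible.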